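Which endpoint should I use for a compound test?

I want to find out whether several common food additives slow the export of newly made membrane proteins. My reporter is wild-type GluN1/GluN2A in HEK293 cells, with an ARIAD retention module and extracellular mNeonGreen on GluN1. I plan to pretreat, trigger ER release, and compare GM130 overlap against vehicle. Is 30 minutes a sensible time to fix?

Best answer: Measure surface arrival at 60 minutes instead. This receptor can reach the membrane without visibly gathering in the Golgi, so even vehicle may give flat overlap, hiding any inhibition. Stain fixed, unpermeabilized cells with anti-mNeonGreen, divide background-subtracted staining by each cell's native green fluorescence, and normalize to released vehicle controls. Include wells without release ligand.

Evidence is sparse and labs disagree, so try both readouts first. If GluN1/GluN3A gains Golgi signal by 30 minutes while your reporter reaches the surface without doing so, use surface staining.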